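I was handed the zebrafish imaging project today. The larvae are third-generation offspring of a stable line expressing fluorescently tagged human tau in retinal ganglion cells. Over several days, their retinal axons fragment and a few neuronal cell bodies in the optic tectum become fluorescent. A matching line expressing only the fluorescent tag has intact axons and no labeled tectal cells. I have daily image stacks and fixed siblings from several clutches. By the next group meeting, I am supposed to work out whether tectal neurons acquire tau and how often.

My first question is how the gene got into the retina. Had someone injected an AAV, the combination of dying axons and labeled targets would make me suspect that escaped vector was transducing the tectum. The tag-only animals would offer no reassurance, since their axons never break down. But these larvae inherited the construct through a stable line. There are no viral particles in their terminals, so I have no use for vector dose groups or a co-injection experiment. I can treat this as a normal imaging analysis.

First, I will code the files and choose the same tectal volume and ages for both lines. I will check that the acquisition settings agree and fix a detection threshold using nontransgenic siblings.

Second, I will score cells in three dimensions. A bright axon fragment lying against a cell body does not count. In the fixed larvae, I will add neuronal and microglial stains to see how often engulfed debris could be mistaken for a labeled neuron.

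Third, I will stain for human tau itself, because a fluorescent tag can be cleaved from its partner.

Fourth, I will do the usual promoter check by in situ hybridization, with the retina as my positive control. I need to know that tectal neurons do not express the inherited construct on their own.

Fifth, I will calculate positive neurons per sampled volume for each larva and day. The comparison between lines must account for clutch and for repeated imaging of the same fish. I will plot axon fragmentation on the same time axis.

If the cells are neurons, contain human tau and lack its RNA, I will report evidence that they acquired the protein from the retinal projection. Whether it left living or fragmenting axons can be a question for a later experiment.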